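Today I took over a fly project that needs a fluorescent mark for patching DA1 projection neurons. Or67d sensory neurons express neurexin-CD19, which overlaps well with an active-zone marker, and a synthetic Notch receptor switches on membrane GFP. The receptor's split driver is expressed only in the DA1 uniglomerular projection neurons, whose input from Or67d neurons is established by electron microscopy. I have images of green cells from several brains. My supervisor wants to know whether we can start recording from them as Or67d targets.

These green cells arise when CD19 on one membrane binds the receptor on another, releasing a transcription factor that turns on GFP. A cell therefore needs both the receptor and contact with a ligand-bearing neuron, apart from some ligand-independent background.

When does that mislead? It misleads when non-partners also carry the receptor. Neurexin fusions can then label projection neurons of other glomeruli despite convincing active-zone enrichment, probably through nonsynaptic contacts. For an open search I would start with synaptobrevin or syndecan fusions and count wrong-glomerulus cells against driverless controls. Labs have had mixed results with such ligands, so I would check that myself.

Here, though, the receptor is only in DA1 projection neurons, and electron microscopy already establishes their input. There is no non-partner available to respond. Even if some activation comes from an axon shaft, it marks a cell of the right type. I can keep the neurexin stock and proceed normally.

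1. I will set up the existing cross, together with siblings lacking the ligand driver, and raise them under the same conditions.
2. I will image both groups at the same age and settings to see how much GFP depends on the ligand.
3. I will confirm in the first few brains that the green dendrites occupy DA1, as a routine check that I have the right stock.
4. I will compare the number of green cells with the known population. If it is low, I will stain for tagged receptor, and I will not describe dark cells as unconnected.
5. I will patch green somata and include a dye fill to document each cell's anatomy.

In the methods I will say that cell identity comes from the driver and connectivity comes from electron microscopy. I will tell my supervisor that we can start recording, with no new ligand constructs needed.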